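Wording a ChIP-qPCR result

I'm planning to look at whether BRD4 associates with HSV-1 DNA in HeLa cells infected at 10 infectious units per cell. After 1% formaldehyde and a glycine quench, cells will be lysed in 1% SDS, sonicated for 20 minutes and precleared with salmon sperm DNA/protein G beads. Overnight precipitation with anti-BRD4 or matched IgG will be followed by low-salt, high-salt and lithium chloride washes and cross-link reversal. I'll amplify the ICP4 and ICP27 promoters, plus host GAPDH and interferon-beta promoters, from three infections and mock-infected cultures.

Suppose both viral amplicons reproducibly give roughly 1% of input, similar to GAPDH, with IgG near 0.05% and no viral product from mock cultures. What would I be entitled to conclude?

The first thing I'd check is whether viral DNA could swamp the precipitation. Ten infectious units might deliver roughly 100 to 1,000 genomes per cell, or 15 to 150 Mb, against about 10,000 Mb of HeLa DNA. Even 10,000 replicated genomes add only about 15%. Limiting antibody would also reduce recovery, so it wouldn't create a twentyfold excess over IgG.

The denominator matters more. Encapsidated or otherwise inaccessible genomes count as input but cannot bind BRD4. If half were inaccessible, recovery from the remainder would be 2%. That complicates the comparison with GAPDH but leaves the enrichment intact. Matching GAPDH is no reason to suspect background, since it is an active promoter where BRD4 is expected. Interferon-beta, if it stays silent, should be the more useful low-occupancy comparison.

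Assuming a specific antibody, you could write: "BRD4 associates with HSV-1 DNA at or near the ICP4 and ICP27 promoters at the time sampled, with recovery of about 1% of input, roughly twentyfold above IgG and comparable to the GAPDH promoter." The mock cultures confirm that the products depend on infection. The result would not establish direct DNA binding, preference for these promoters over other viral regions, the fraction of genomes occupied or a role in transcription.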